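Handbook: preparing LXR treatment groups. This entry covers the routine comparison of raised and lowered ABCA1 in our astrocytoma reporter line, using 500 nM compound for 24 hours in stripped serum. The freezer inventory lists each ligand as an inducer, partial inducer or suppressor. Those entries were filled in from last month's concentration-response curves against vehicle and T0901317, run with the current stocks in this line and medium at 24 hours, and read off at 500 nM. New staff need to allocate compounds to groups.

1. Check where the labels came from. Published labels and shared scaffolds can mislead: the "inverse agonist" BE1218 can partially activate an astrocytoma ABCA1 reporter that its relatives GSK2033 and SR9238 suppress. Our labels already record measured direction under these exact conditions, so that problem does not arise.
2. Allocate compounds straight from the inventory. Reclassifying them, or adding LXRβ coactivator assays, is unnecessary for this job.
3. Include vehicle and T0901317 as usual, because they show that the plate responded.
4. Treat for 24 hours and compare the groups as planned.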